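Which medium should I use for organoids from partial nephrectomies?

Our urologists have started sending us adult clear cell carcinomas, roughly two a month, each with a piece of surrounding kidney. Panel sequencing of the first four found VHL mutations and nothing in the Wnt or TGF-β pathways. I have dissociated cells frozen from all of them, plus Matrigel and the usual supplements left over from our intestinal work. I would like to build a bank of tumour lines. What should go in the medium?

Keep EGF, and leave out R-spondin1 and A83-01 from the day you plate. Surgical samples carry normal epithelium that can outgrow the cancer. It benefits from those two supplements, whereas the tumour generally manages without them.

Your sequencing might tempt you to do the reverse. VHL loss induces autocrine EGFR ligands, and unmutated Wnt and TGF-β pathways seem to call for the usual supplements. Following that logic would deprive most tumours of something they need while feeding their competitor.

1. Make Advanced DMEM/F12 with B27, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 50 ng/mL EGF and 10 µM SB202190. Skip noggin and FGF10 too. These are customary doses that have not been optimised for kidney.
2. Include 10 µM Y-27632 during dissociation and the first week.
3. Seed around 20,000 cells per 40 µL dome of more than 75% Matrigel. Split 1:2 to 1:3 every two to three weeks.
4. To verify the recipe, make a rich version with all four omitted factors restored, then a series lacking one factor apiece. Put equal cell numbers from your tumours and their surrounding kidney into each. Without the normal cultures, you cannot tell which omissions are selective.
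5. Count organoids after a fortnight and divide by the same sample's count in rich medium. Remove factors where the tumour ratio is close to one, especially if the normal ratio drops.
6. Inspect shape as well, since tumour organoids can turn cystic without SB202190. Then test all your omissions together for several passages to expose redundancy.
7. Compare histology, mutations and copy number with the original tissue before banking. Follow 3p loss and the VHL mutant fraction, whose decline suggests normal cells are taking over.

Do not skip that last check, because how strongly this medium protects a mixed culture is uncertain. Retest for rarer subtypes, and do not assume the recipe suits childhood tumours.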